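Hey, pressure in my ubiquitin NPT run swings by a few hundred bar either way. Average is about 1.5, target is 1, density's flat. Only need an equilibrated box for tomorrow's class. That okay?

Yes, that's fine, and your box is ready for class. Swings of a few hundred bar are normal for a system the size of solvated ubiquitin. Water is so hard to compress that tiny changes in atomic spacing produce large changes in instantaneous pressure. With that much noise, an average of 1.5 bar is effectively on target, and flat density is the better sign that the box has equilibrated.

Save the final restart or checkpoint file along with the topology, and have the class continue from it with the same settings, keeping the velocities and box dimensions. If they'll be using different machines, try a one-minute run on one today.

Someone will probably ask the same question tomorrow, so it's worth showing the pressure trace and its running average next to the density. The fluctuations shrink with the square root of system size, so you'd need about a hundred times as many atoms to make them ten times smaller.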